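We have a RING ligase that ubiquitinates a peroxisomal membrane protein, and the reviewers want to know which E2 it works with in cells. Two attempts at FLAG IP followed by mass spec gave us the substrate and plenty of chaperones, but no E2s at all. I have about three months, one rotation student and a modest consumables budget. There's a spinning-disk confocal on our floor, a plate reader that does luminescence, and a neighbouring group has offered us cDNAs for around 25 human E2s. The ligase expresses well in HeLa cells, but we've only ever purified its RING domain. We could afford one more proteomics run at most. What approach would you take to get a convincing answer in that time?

I'd shortlist E2s with a split luciferase screen in live cells, then show which is required by knockdown and rescue. Skip another FLAG IP, because RING/E2 interactions are usually too weak to survive washing.

1. In weeks 1 to 4, have the student clone the E2s as NanoBiT fusions, with SmBiT on their N termini and LgBiT on the cytosolic side of your ligase. Screen in HeLa cells at low expression in white 96-well plates. Compare each E2 against a ligase mutated on its E2-binding surface, leaving the zinc ligands intact, and check expression. Meanwhile, get your substrate ubiquitination assay reliable, using denaturing His-ubiquitin pull-downs.

2. In weeks 5 to 8, knock down the best three to five hits with two independent siRNAs each, at 10 to 20 nM for 72 hours. Measure substrate ubiquitination, with ligase knockdown as the positive control. Include the UBE2D family regardless and deplete its members together, since they cover for one another. Losing them affects much of the cell's ubiquitination, so check an unrelated substrate too.

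3. In parallel, test those hits with your purified RING in autoubiquitination or E2 discharge assays. Start with 100 nM E1, 1 to 2 µM each of E2 and RING, 50 µM ubiquitin and 2 mM Mg-ATP. This supports a direct pairing, though isolated RINGs often accept more E2s than they use in cells.

4. In weeks 9 to 12, rescue with siRNA-resistant wild-type E2 alongside its catalytic cysteine mutant. This is the result most likely to convince the reviewers.

If the luciferase screen is flat by week 4, go straight to a small siRNA screen, pooling close relatives. You could also try the confocal, coexpressing your ligase carrying the oligomeric Ash tag with E2s fused to tetrameric Azami-Green, since multivalency can trap weak binding as foci. Keep each E2's catalytic cysteine and remove any membrane anchor. This works for Parkin and several other RING-between-RING ligases but may not for yours, so pilot a few E2s against your binding mutant and Ash alone. Foci show only binding, so you'd still need the knockdowns.

Keep the proteomics run for TurboID as a last resort, since it can also miss E2s. Should two E2s matter, consider that one may attach the first ubiquitin and the other extend the chain.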